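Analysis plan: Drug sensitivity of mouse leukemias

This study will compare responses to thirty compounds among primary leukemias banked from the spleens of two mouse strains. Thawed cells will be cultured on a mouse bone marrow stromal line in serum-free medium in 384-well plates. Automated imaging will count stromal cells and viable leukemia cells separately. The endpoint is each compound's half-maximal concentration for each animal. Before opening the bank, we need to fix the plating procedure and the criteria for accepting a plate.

We will suspend the leukemia cells in stroma-conditioned screening medium and add them as one third of the final well volume. With human cells, the obvious choice of fresh medium can detach the feeder layer, producing mixed clumps that cannot be segmented. Here, the resulting counting errors could pass for a strain difference.

The procedure is timed from thawing on day 0.

1. Around day −6, we will seed separate dishes of stroma in growth medium.
2. On day −3, at about 70% confluence, we will rinse them with PBS and switch to serum-free screening medium.
3. On day −1, we will seed washed stroma into assay plates in 30 µL of fresh screening medium per well.
4. On day 0, we will collect the dish medium, centrifuge out detached cells, and immediately suspend the leukemia cells in the undiluted supernatant.
5. We will gently add 15 µL per well without removing any medium. Suspension density will equal the desired cells per well divided by 15 µL.
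6. On day 1, we will add compounds in minimal volume, and on day 4 we will image.

Coculture wells will be inspected for holes and clumps before dosing and at readout. Vehicle wells will be checked for low stromal counts and scattered replicates. Screens with strong detachment will be excluded and repeated. Intact stroma-only wells will not qualify a plate, because they hold even when cocultures fail.

Support for this procedure is limited to one human stromal line, and the 384-well volumes are an untested adaptation. We will therefore first titrate cell numbers for a continuous monolayer and separable nuclei, then run several mouse samples in both fresh and conditioned medium, recording detachment. Where both layers hold, final viability and half-maximal concentrations should agree about as well as independent repeats. If they do, all study samples will receive conditioned medium, even if the pilot shows no detachment.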